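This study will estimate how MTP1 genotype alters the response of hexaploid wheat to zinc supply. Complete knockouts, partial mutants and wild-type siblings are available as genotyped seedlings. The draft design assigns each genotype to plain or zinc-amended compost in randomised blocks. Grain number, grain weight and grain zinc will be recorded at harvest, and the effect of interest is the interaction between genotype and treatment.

The baseline must change before planting. Complete knockouts cannot hold surplus zinc in their nodes, so plain compost already poisons both male and female organs. Both treatments would yield no knockout grain, however many blocks were added. Soil with half the zinc permits normal height but still gives no selfed seed.

We will therefore wash seedling roots free of compost and grow all genotypes in equal volumes of sand and perlite. Baseline plants will receive otherwise complete feed with 0.005 µM ZnSO₄, three times a week through maturity. A pilot will raise zinc stepwise in this same medium to locate the fertility threshold and set the main doses.

Seed set will be modelled against dose, genotype and their interaction, allowing for block. Barren plants will count as zero for yield and as missing for grain zinc. Any knockouts kept in compost will contribute height, pollen viability, and node and floral zinc.

Support for this baseline is limited to one cultivar, with medium and zinc changed together and intermediate doses untested. The pilot must therefore also confirm fertility in our material.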